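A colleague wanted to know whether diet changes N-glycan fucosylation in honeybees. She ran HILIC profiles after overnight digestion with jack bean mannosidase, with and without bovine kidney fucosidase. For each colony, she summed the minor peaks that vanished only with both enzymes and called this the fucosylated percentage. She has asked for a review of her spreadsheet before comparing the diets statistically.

The totals need verifying before any statistics, because they may include fucose-free glycans. This fucosidase can harbour β-N-acetylglucosaminidase at up to about 0.2%, apparently sufficient in long incubations to strip terminal GlcNAc and let mannosidase through. A seeming diet effect could therefore reflect GlcNAc capping. She should digest retained material with glucosaminidase by itself, noting which peaks move, and determine each peak's composition by mass spectrometry (fucose adds 146.06 Da, GlcNAc 203.08 Da). She can then rebuild the totals from undigested areas, counting only confirmed fucosylated glycans, and compare diets.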